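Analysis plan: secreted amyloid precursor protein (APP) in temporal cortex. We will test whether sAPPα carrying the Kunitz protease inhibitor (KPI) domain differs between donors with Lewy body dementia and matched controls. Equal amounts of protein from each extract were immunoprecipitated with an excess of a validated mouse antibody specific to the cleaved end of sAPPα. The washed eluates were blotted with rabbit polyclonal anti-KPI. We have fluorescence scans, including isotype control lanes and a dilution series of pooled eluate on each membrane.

Most analysts would start by boxing all the anti-KPI signal between 100 and 130 kDa and reporting it as a secreted form. That is appropriate for these samples.

It can fail when cortex extract is loaded directly. Anti-KPI may then detect an extra band near 100 kDa, possibly immature APP or APLP2, that antibodies to the cleaved ends of sAPPα and sAPPβ do not recognise. Only the upper band aligning with those antibodies should then be measured, and even that can contain full-length APP.

Here, the protein was first captured by its α-cleaved end. Full-length APP lacks that free end, and the unidentified protein is not recognised by such antibodies, so both are left behind. Capture establishes cleavage, and detection establishes the KPI domain. We will therefore use ordinary densitometry.

1. An analyst blind to diagnosis will inspect the scans and confirm that the isotype controls are clear in the measured region.

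2. The dilution series will define the linear range. Samples outside that range will be rerun at an adjusted loading.

3. One fixed-size box will enclose all the signal between 100 and 130 kDa in each lane. Local background will be subtracted using an empty region of equal area.

4. Each value will be divided by that of the same pooled reference dilution on its membrane. Equal protein input to the immunoprecipitation provides the loading normalisation.

5. Technical replicates will be averaged to give one value per donor.

6. After unblinding, we will compare log-transformed values by linear regression, adjusting for age and post-mortem interval, and report the group ratio with its 95% confidence interval.

The outcome will be named KPI-containing sAPPα. It covers the products of APP751 and APP770 together, because they overlap on the gel.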